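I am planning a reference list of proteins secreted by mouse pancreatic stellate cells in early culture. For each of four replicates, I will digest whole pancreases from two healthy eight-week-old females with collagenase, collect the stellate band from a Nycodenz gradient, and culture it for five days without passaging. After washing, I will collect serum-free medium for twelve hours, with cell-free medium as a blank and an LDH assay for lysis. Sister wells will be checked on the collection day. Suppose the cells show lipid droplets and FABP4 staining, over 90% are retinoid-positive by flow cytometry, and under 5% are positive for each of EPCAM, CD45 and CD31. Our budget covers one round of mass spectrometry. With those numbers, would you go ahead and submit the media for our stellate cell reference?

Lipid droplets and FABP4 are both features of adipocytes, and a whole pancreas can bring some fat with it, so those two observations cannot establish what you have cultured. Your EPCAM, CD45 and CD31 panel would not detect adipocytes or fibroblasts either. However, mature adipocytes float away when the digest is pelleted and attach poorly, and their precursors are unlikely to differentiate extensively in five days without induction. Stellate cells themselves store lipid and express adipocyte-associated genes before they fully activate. Retinoid in over 90% of cells argues against ordinary fibroblast overgrowth, but it is less specific than it looks. Limited experimental evidence points to something your panel would never suggest: mesothelium covering the pancreas can co-purify with stellate cells, and a culture can pass every check you list while being roughly one-third mesothelial. Similar density is the suspected reason, and how much the fraction varies is poorly known. Anything near that share could put many mesothelial products into your reference, and they could recur in all four replicates.

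I would keep the media frozen until you have measured it. On the collection day, stain sister wells for the mesothelial marker GPM6A together with SCA1 for stellate-type fibroblasts, counting each against all nucleated cells. If nearly all are SCA1-positive and only a few percent at most carry GPM6A, submit what you have.

If mesothelium is appreciable, collect new media from cells sorted as retinoid-positive and SCA1-positive, excluding F4/80, CD45 and CD31. Repeat the stain afterwards, and compare Acta2 with unsorted cultures, since sorting may disturb the early state you want to describe.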